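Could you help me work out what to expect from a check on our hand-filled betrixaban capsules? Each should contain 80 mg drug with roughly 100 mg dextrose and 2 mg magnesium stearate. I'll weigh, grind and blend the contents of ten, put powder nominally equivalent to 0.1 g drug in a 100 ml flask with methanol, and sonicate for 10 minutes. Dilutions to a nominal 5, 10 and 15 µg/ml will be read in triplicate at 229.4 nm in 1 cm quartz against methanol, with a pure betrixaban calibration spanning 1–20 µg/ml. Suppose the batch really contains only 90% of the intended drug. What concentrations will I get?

You should get about 4.5, 9.0 and 13.5 µg/ml, each corresponding to 90% of label, or 72 mg of betrixaban per capsule.

The powder you weigh as nominally 100 mg of drug will really contain 90 mg, so the stock will be 0.90 mg/ml once made up to volume. Diluting it 200-fold, 100-fold and about 67-fold carries the same shortfall into each solution, and all three fall comfortably within your calibration range.

Since the standards and blank contain no excipients, it is reasonable to ask whether dextrose or magnesium stearate could add enough signal to hide that shortfall. The amounts show that they won't. Your roughly 228 mg of powder brings about 125 mg of dextrose and 2.5 mg of stearate into the flask. Even if all of it carried through, the nominal 10 µg/ml solution would hold only about 12.5 µg/ml dextrose and 0.25 µg/ml stearate. Neither has a chromophore that absorbs appreciably at 229.4 nm, whereas betrixaban, with its conjugated aromatic rings, absorbs strongly. Undissolved material may leave the stock slightly hazy, so let it settle or filter it as usual before pipetting. After dilution, the dextrose is fully dissolved and the trace of stearate is far too small to scatter a meaningful amount of light.

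As a rough estimate, careful weighing, pipetting and reading will give variation of 1–2%, putting the middle solution at around 8.8–9.2 µg/ml. That is clearly distinguishable from 10 µg/ml, so the check will show a batch that is about 10% under strength at all three levels.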